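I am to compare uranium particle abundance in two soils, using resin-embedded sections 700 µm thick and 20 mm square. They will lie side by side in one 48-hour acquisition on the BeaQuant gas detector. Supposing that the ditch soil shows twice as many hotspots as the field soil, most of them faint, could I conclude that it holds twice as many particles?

Day-to-day detector drift is the obvious worry, but both sections share one run. What bothers me more is naming objects from their appearance in a mixed material, where trapped inclusions can draw the same picture as the target. In gel imaging, stray droplets inside pores get read as walls, so a difference in droplets passes for a difference in pore size.

My inclusions are air pockets. In sections well over 100 µm they can produce faint hotspots with no radioactivity, probably by discharging. A more bubbly ditch section could supply the whole excess, so I couldn't yet claim enrichment.

Spectra won't decide it reliably, and sliding the sections would just slide the pockets. I'll plot every spot's counts in about 25 equal time bins, early hours included. Particles run flat, pockets tend to build for 4–10 hours and then plateau, and dust or electronic artifacts tail off. I'll check rising spots for voids by electron microscopy, leave sparse profiles unresolved, and compare the soils on steady sources only.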